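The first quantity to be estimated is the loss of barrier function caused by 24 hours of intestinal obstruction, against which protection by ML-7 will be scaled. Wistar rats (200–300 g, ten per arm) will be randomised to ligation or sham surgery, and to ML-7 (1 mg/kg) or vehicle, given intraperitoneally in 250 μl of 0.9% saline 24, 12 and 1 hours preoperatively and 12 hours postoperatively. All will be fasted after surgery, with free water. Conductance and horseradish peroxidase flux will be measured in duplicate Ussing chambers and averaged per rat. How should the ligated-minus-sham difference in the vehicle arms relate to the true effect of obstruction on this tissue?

The ligated-minus-sham difference in the vehicle arms should be a fair estimate of the effect of 24 hours of obstruction on this tissue, within sampling error. Barrier loss will appear as higher conductance and greater horseradish peroxidase flux.

Both arms receive the same four injections, surgery and postoperative fast, so effects common to these subtract out. The injections could still distort the comparison if they injured obstructed bowel appreciably more than sham bowel. However, 250 μl is only about 1 ml/kg of isotonic saline, a small, readily absorbed volume that is too little to provide meaningful resuscitation. Three of the four doses also precede ligation, when the bowel is not distended. Any irritation should be slight beside a day of obstruction.

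Randomisation guards against systematic baseline differences, and averaging duplicate chambers correctly leaves ten independent values per arm. We will report the difference for each measure with its 95% confidence interval, and express protection as the fraction by which that difference shrinks in the ML-7 arms.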